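Read an islet experiment hastily, and you'll count every cell killed by streptozotocin as an insulin-producing cell, because that is the drug's famous target. But slightly above its selective dose, almost the whole cultured islet dies. We don't know whether the bystanders are poisoned or lost as the islet collapses.

You can make a similar mistake with drugs that bind and activate the energy sensor AMPK. Give plenty, and some hinder respiration, which activates AMPK by another route. In both cases, collateral harm gets booked to the advertised action.

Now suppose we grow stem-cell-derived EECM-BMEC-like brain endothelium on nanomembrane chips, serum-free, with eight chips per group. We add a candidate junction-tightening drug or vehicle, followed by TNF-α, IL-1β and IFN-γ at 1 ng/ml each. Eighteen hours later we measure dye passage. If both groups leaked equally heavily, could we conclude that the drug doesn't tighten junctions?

Notice that we're trusting a stimulus to do just one thing, at a strength we haven't validated. Once it overwhelms the preparation, the assay reports wreckage. Our advertised action is junction opening, and our collateral harm is missing endothelium. No drug can tighten a junction between absent cells, so we might discard a good compound.

And we are well past the limit. Nobody knows why, but these monolayers lose cells overnight at 50 to 100 picograms per millilitre of each cytokine. Ten activates them, and 25 disrupts most barriers. Since that comes from one line, titrate yours from 1 to 100 pg/ml beside untreated chips. Look over the entire live membrane, count nuclei, and report chips too damaged to assay. Then retest the drug near 25 pg/ml, provided the cells still cover the membrane.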